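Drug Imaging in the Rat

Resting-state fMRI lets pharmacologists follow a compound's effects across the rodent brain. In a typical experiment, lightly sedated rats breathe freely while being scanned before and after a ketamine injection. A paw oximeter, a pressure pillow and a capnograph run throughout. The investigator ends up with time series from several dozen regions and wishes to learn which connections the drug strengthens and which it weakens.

The customary analysis regresses out motion together with tissue signals or physiological recordings, but this can leave spatially organised artefacts behind. When a drug amplifies them, regions seem more connected. Spatial independent component analysis (ICA) targets such artefacts, and in human ketamine imaging it can turn a predominance of increases into a predominance of decreases. How far this carries over to rats is uncertain, so make the comparison in your own animals.

1. Measure the changes in heartbeat, breathing and movement. Lighter cleaning may suffice when these are small.

2. Apply ICA to each run and identify noise from maps, time courses and spectra. Any classifier, such as FIX, needs training suited to rats and inspection in both drug states.

3. Build one primary model from the noise time courses, 24 motion terms, cardiac and respiratory phases, heart rate, respiratory volume and end-tidal CO2. The recordings help with global fluctuations, which escape ICA. Filter data and model alike with a 0.01 Hz high-pass.

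4. Build three reduced models that retain motion. One uses physiology, one uses white matter and cerebrospinal fluid, and one uses ICA noise. This comparison reveals whether cleaning determines the sign.

5. Make a surrogate of every ICA and physiological regressor by randomising Fourier phases until |r| with the original is under 0.1. Add them to the tissue model. Surrogates consume degrees of freedom without targeting noise, so an ICA-like outcome here warns of nonspecific signal loss.

6. Test atanh(r_drug) − atanh(r_baseline) across animals for each model, with false discovery rate correction. List gains, losses and their overlap, and check them against network dual regression.

Findings common to the pipelines are robust, while the remainder should be described as BOLD changes that depend on clean-up. Where drug-induced noise is large or unknown, prefer the ICA result but display them all, since no ground truth exists and ICA may remove neural activity.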